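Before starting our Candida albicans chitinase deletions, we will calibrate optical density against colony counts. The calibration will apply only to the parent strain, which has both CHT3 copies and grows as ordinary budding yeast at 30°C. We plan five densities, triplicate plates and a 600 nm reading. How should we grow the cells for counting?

Reviewer's comment: Colony counting assumes that each founder is one individual, and any method that lumps individuals together returns too small a number. Neuroscientists can similarly undercount the variables that neurons encode, probably in part because similar groups of responses merge.

For that to spoil this calibration, daughters would have to remain attached well beyond normal budding. They do in cht3Δ/Δ mutants grown in YPD broth, at either 30°C or 37°C. Those strains are therefore prepared for counting on Winge agar at 30°C, for 24 hours and then 14 hours after restreaking, and harvested straight into PBS.

Your only strain, however, still makes the chitinase that releases its daughters. Grow it in YPD broth at 30°C, wash, vortex, dilute and plate as usual.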